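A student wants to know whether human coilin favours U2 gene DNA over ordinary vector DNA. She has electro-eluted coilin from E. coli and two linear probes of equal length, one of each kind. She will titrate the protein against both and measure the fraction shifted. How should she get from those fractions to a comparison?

Ordinarily she would compare fractions directly, but coilin retains bacterial RNA through electro-elution, which depresses its shifts. Each fraction thus reflects both binding and interference. Isolating binding requires RNase before either probe, with mock-treated coilin alongside. Slow bands could also come from RNase A binding the probe or from co-purified DNA, so she needs RNase-with-probe and treated-coilin-only lanes. Precipitation or lingering RNA would still lower the fractions, so she must confirm solubility and an RNA-free stained gel, trying anion exchange or on-column urea with refolding if digestion fails. She should compare the probes using only coilin that passes both checks.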